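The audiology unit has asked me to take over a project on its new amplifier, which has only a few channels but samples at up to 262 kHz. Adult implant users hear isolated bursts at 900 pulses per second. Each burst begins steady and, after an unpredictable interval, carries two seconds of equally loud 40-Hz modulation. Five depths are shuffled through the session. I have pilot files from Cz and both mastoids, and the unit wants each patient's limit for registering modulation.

The standard analysis would align trials to the switch, measure the cortical change response and fit its growth with depth. Unfortunately, that response is usually gone below full depth while encoding continues, so my limits would come out too high or undefined. It may also reflect nothing more than the first dip in current. Random timing fixes neither problem. I'll use the 40-Hz steady-state response from those final two seconds, because it requires locking to the envelope.

I'll keep the top sampling rate so that each pulse's artifact ends before the next. The implant-side mastoid will stay contaminated, so I want the other one, referenced to Cz. Before filtering, I'll draw a straight line from 100 µs before every pulse onset to 900 µs after it.

Everything then depends on showing that what remains is neural, since artifact shares its frequency. Each patient needs about five minutes at each of 34, 37, 40 and 43 Hz, fully modulated. I'll fit unwrapped phase lag in degrees against frequency and divide the slope by 360 to get seconds. A brain response should take 30–50 ms, and artifact almost no time. I also want similar phases across depths, not pinned at 0° or 180°. Anyone still contaminated is unmeasurable.

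For each depth, I'll gather about 200 two-second segments of whole cycles, remove the 5% with the greatest peak-to-peak range, and extract complex 40-Hz Fourier coefficients. With mean vector m and covariance S of their real and imaginary parts across N segments, T² = N·mᵀS⁻¹m. A response counts when F = (N−2)T²/[2(N−1)], with 2 and N−2 degrees of freedom, gives p < 0.05. Random halves should agree.

I'll report the shallowest significant depth as an upper bound, give the noise as SD/√N, and flag deeper misses. Amplitude grows too little to extrapolate, and a miss cannot prove absent encoding. The evidence covers only one manufacturer, an apical electrode and depths from 25% up, so I'd want behavioral thresholds before saying what patients perceive.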